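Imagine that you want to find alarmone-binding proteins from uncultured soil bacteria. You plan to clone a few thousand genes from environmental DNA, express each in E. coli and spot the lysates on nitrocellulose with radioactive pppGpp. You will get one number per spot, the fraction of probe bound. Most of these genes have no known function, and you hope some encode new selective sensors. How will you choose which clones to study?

You might say, take the high spots and see which ones resist GTP. But think about the clone just under your line. A real target can sit there in the plain assay and become one of your best hits when GTP is present. If you challenge only the winners, you never see it.

So put every clone through two assays, each with about 0.2 nM labeled pppGpp, and give one of them 100 µM cold GTP. Treat each plate and condition separately. Take a well's fraction bound, subtract the plate mean and divide by the standard deviation. Above 2.5 in either assay, it goes forward. Don't insist on both, because many hits disappear with GTP, and your newly found sensor would fail that rule too.

How firm is this? We know it for one Bacillus regulator, PurR, so its value for soil genes is something you would be testing. GTP may well quiet the background, but a difference between runs could also explain it. Prepare twice the lysate, run both assays, and confirm your candidates with binding curves on pure protein.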